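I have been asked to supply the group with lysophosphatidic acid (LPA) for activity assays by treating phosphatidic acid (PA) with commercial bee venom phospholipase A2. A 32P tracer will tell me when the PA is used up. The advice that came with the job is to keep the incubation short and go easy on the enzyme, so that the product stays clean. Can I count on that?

No. Those adjustments are worth trying, but have no demonstrated benefit. Digests of fluorescent ether-linked PA can contain material running as monoglyceride, which has no phosphate for my tracer to reveal.

I'll incubate unlabelled PA with and without enzyme, separate the extracts by TLC in hexane/diethyl ether/acetic acid (60:40:1), and stain with primuline. A monoglyceride standard, at the lowest amount that matters, must show above the origin. If neither extract matches it, I'll continue. If both do, I'll examine substrate and handling. If only the digest does, I'll purify. Whichever batch I supply, I'll quantify its recovered LPA directly.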